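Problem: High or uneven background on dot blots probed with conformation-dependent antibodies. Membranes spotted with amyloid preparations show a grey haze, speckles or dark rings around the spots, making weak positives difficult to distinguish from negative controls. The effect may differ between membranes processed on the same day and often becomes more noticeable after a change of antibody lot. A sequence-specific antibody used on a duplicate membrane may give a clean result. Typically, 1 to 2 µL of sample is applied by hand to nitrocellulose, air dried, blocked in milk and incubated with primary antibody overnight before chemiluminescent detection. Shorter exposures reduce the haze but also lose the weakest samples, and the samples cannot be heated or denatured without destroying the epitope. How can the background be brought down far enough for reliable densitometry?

The likeliest cause is excess or aggregated primary antibody, given the lot dependence. Spin it at 15,000 g for 10 minutes, then titrate each lot at two, four and eight times the current dilution on strips carrying fibrils, monomer and buffer. Include a secondary-only strip. If that is dirty, spin the secondary and dilute it to about 1:20,000.

Blocking and washing come next, since they vary between membranes. Block for an hour in fresh, filtered 5 to 10% milk, trying 3% BSA if haze persists. Keep membranes submerged and rocking in separate trays, and wash five times for five minutes in TBST. Tween can weaken binding by antibodies such as A11, so start at 0.01% and try 0.05% only if positives hold.

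Rings usually arise from drying or buffer components. Spot 1 µL slowly without touching the membrane, match buffers and minimise detergent. A vacuum manifold gives more even spots and allows larger loads of weak samples.

For densitometry, use unsaturated digital images, local background subtraction and a twofold standard series on every membrane. Normalise to the sequence-specific duplicate and count only spots three standard deviations above the negatives. If haze remains, try near-infrared detection or a native sandwich ELISA. Once a lot works, reserve enough for the whole study.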